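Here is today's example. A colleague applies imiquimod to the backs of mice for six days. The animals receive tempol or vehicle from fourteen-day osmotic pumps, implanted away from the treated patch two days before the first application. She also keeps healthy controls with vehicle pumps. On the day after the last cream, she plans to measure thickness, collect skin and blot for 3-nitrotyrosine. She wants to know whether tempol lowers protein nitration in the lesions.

You may remember that collection time can decide this kind of experiment. When tempol is injected once daily, skin 3-nitrotyrosine goes down within 30 minutes and climbs back by 24 hours, even if the disease is improving. The likely reason, though unproven, is that nitration resumes after the drug clears. With injections, you would collect about half an hour after a dose.

Now look at how her mice get the drug. On collection day, they are eight days into a fourteen-day infusion. Tempol is still being delivered when they are euthanized, so there is no gap after a last dose in which it could wash out. She should keep her planned endpoint, and she needs no extra injection.

Let us walk through the work. First, she measures thickness and collects the groups in mixed order, keeping the time since the last cream alike. She excises and snap-freezes each sample promptly. As in any pump experiment, she checks the remaining reservoir volume to confirm delivery.

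Next, she homogenizes the skin in buffer with 2% SDS and protease inhibitors. She loads roughly 50 µg of protein per well, with every group represented on each gel, and probes for 3-nitrotyrosine. Many different proteins carry the modification, so she measures each lane from top to bottom and expresses that value relative to GAPDH.

Then she makes two comparisons. Is diseased vehicle skin above healthy skin? If so, the assay detects the increase she hopes to treat. Is tempol skin below diseased vehicle skin? If so, she can report lower nitration during infusion, without claiming to have identified the nitrating agent.

And if the two diseased groups look alike? She reports no detectable reduction at that infusion rate and considers the ordinary explanations, such as dose, drug stability and the precision of a semiquantitative blot.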